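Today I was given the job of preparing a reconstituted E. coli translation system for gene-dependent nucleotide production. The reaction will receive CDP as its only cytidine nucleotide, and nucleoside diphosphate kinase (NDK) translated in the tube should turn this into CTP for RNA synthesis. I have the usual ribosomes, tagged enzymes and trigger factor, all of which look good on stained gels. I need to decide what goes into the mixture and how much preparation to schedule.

My first thought was just to skip the NDK tube, but a clean gel cannot exclude host enzyme. A 0.1% impurity in a micromolar component gives nanomolar NDK, which can mask the gene's contribution.

The biggest saving is to drop trigger factor too. Translation works without it, and its NDK activity can survive purification that cleans other proteins. If my product needs it, I must find a demonstrably clean batch.

The remaining tagged proteins get two stringent affinity passes, initially with high salt and nonionic detergent. Ribosomes get two washes with 0.33 M KCl and 1% Triton X-100, followed by exchange into low salt.

Before and after cleaning, I will incubate each component at twice its working concentration with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C and measure ATP. A control without CTP will reveal myokinase. This advice comes from one laboratory, so those checks matter.

Finally, I will confirm a response to NDK mRNA. Yield may fall, so I am saving some less purified mixture for expression gels.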